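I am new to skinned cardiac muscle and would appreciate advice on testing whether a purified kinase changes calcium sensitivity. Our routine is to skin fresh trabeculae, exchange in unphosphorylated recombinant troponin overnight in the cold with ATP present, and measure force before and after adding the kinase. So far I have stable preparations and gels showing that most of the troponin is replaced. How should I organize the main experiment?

Make dephosphorylation the last thing you do before the baseline. Good replacement does not guarantee unphosphorylated troponin I, and more than half may carry phosphate by morning. Some is leftover native protein, but kinases remaining in the muscle probably also modify the new protein, even at 4 °C with no cAMP supplied. That background can hide your kinase's effect, and removing it before exchange would let it return.

1. Mount the exchanged trabecula and wash three times in ATP-free rigor buffer.
2. Wash three times in rigor buffer containing 1 mM MnCl₂ and no EGTA.
3. Add 3,000 units/mL lambda phosphatase for an hour at room temperature.
4. Wash in relaxing solution three times, ten minutes each.
5. Record the baseline at once, apply your kinase and measure the same trabecula again.

The evidence for phosphorylation during exchange is indirect, so run Phos-tag blots of fresh, exchanged and treated muscle, plus a time-matched control without kinase. Treated samples should fall below 0.1 mol Pi/mol. The phosphatase also strips other myofilament proteins, so your kinase response may involve more than troponin I.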